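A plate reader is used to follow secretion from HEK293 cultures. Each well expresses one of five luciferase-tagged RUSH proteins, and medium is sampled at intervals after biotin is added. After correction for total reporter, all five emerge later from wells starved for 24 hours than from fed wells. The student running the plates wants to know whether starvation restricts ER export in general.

**Do five matching results answer the student's question?**

They do not. Every signal depends on biotin uptake and unhooking, so one effect on release could shift all five. Secretion also includes steps after ER exit.

**What should be measured next?**

Change the release mechanism by fusing a cargo to self-aggregating mutant FKBP and freeing it with 50 µM synthetic FKBP ligand. Time Golgi arrival of fluorescent versions in both systems, keeping triggers in matching medium. Also image a trigger-free cargo, such as endogenously SNAP-tagged ERGIC-53, using the initial brightening of new peripheral puncta as an export proxy. Compare fed, 2-hour-starved and 24-hour-starved cells throughout, with brief starvation checking that each assay detects slowing.

**What if both added assays slow at 2 hours but look normal at 24?**

Report the lasting RUSH delay as specific to those cargoes or that assay, since general slowing requires all three approaches to agree. This pattern can occur, but it does not prove faulty release, because sorting could differ too. How widely such recovery occurs is unknown.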